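Few silenced seedlings might seem to mean too few bacteria. Yet when germinated gourd seeds soak for a day in Agrobacterium carrying a gene-silencing vector, a dilute suspension works much better than the density customary for leaves. The heavier dose possibly stresses the seedlings or rouses their defences.

Subtractive hybridization enriches sequences that are commoner in one sample than another, using two annealing steps. Prolonging the first improves enrichment but uses up the single strands needed in the second, so there may be no library at all.

The mechanisms differ, but in both cases a helpful treatment costs product when overdone.

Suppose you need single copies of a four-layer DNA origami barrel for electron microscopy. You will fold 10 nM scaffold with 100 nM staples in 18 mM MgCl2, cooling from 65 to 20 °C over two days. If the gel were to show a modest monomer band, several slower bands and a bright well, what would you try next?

The ramp is already a heavy dose of something useful, so it too may be past its best.

| Case | What is overdone | What suffers |
|---|---|---|
| Seeds | Bacterial density | Silencing |
| Hybridization | First annealing time | Library formation |
| Barrel | Warm incubation | Monomer purity |

Completed barrels probably cling together while warm, so a four-day ramp would be likely to worsen the gel. A stalled hybridization can be restarted with extra polyethylene glycol, but that remedy addresses scarce strands, which are not the problem here.

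Try a shorter anneal. Multilayer origami can fold in 1–4 hours across just a few degrees.

- Denature, then track light scattering, lowering the temperature 1 °C every half hour.
- Keep the steps with large rises, allowing 10–30 minutes for fast ones and about an hour for slow ones.
- Run 15 minutes at 67 °C, then those steps, then cool rapidly to 4 °C.
- Repeat the gel and image the leading band, since scattering cannot tell monomers from clumps.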